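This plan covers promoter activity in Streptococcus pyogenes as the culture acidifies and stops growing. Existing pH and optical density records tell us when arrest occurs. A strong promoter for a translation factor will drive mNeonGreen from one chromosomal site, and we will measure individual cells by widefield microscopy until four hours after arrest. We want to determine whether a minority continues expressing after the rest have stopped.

The conventional design would add an ssrA degradation tag ending in ASV, but in this organism that leaves too little single-copy mNeonGreen to image usefully. Estimating brightness as proportional to 1/(growth rate + decay rate) gives false reassurance, because ASV cells are much dimmer than that predicts, for unknown reasons.

We will instead select on observed visibility and use the mildest tag that decays enough. Our choice is the species' full tag ending in LDD. Although commonly considered stable, it should lose around half its fluorescence over three hours without synthesis while keeping cells visible.

Evidence for this comes from a single strain and promoter, so growing cells must first clearly exceed a promoterless control at the same locus. After confirming susceptibility, we will add 100 µg/mL spectinomycin during growth and, separately, at arrest, with water controls. Background-subtracted fluorescence F will give k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. We will report continued expression only if untreated cells show a bright group beyond the time-matched, blocked distribution.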